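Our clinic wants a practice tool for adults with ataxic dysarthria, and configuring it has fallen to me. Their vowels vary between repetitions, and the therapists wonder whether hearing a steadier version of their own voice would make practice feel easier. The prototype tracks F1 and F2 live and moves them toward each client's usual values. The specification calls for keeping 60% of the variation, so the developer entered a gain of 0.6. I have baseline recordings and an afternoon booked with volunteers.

I cannot sign off on 60% from the number entered. The tool has to estimate formants and refilter speech as it arrives, and both operations leave errors that do not shrink along with the target. With typical voices, even a gain of zero can leave around half the deviation. I do not know how that carries over to dysarthric speech, where deviations may be larger but tracking may be harder.

So the afternoon goes to recording input and output together, beginning at gain 0. I will track both channels with separate offline software and average over 40–60% of each vowel. Each formant becomes 1200 × log2(F / baseline median), using that client's offline median for the vowel and window. A token's distance is the square root of the sum of the two squared values.

Mean output distance divided by mean input distance is the number that must reach 0.6. I will turn the gain up only if it comes out clearly lower. Gain 1 should return about 1, and I will inspect the tracks for errors and constant offsets. If zero still leaves more than 60%, the therapists need to know before judging whether the idea helps.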